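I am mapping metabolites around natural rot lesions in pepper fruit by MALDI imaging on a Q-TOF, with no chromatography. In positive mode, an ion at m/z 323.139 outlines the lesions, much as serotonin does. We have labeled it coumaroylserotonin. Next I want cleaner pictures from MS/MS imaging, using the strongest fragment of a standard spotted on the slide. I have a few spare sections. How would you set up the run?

First fragment 323.139 directly from a spare lesion margin, and image the acyl ion that the tissue gives. Coumaroylserotonin yields 147.044. Finding 131.049 instead points to cinnamoyl joined to an amine with one more oxygen, so your standard's fragment could give a blank picture. Such an isomer can accompany serotonin in beer from Fusarium-infected malt, although that does not establish it in pepper. Sharing a location with serotonin settles nothing. Because imaging isolates isomers together, check by LC-MS/MS of an extract spiked with standard. Separate peaks with different acyl ions rule out your label.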